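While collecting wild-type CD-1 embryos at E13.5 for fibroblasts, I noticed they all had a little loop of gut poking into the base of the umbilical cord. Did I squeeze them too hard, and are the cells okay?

You didn't squeeze too hard, and the cells should be fine. That loop is the normal physiological umbilical hernia. The midgut grows faster than the abdomen can accommodate it, so it sits in the base of the cord from about E11 and returns by about E16. Every E13.5 embryo should have one.

The gut is discarded anyway, so carry on as usual:

1. Remove the head, heart, liver and other viscera, pulling off the loop and cord with them, then rinse in PBS.
2. Mince finely and digest in 1 to 2 ml of 0.25% trypsin-EDTA per embryo for 10 to 15 minutes at 37°C. A little DNase I helps if it turns stringy.
3. Quench with DMEM containing 10% FBS, pipette to disperse, spin, and plate about one embryo per 10 cm dish.
4. Change the medium the next day, then freeze or split 1:3 to 1:4 when nearly confluent, usually in two to four days.

Some debris and mixed cell shapes are normal at first, and fibroblasts take over after a passage or two. Freeze plenty of early vials, since growth usually slows around passage five.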